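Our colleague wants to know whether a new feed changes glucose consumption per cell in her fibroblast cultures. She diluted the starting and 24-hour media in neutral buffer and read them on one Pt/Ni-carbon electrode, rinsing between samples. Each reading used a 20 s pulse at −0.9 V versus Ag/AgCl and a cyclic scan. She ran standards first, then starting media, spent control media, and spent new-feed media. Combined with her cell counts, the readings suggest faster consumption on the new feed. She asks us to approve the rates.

Most people would first subtract final from initial glucose and divide by cell number and time. Here, that could create a feed effect. This electrode loses response with repeated glucose scans, so the media measured last read too low and appear most depleted. The samples need remeasuring.

The essential change is a mildly negative hold after every scan. Platinum mainly supplies hydroxide, while NiOOH oxidizes glucose, and gluconate plausibly stays on the oxidized nickel. The −0.9 V pulse does not prevent the decline. Borrowing positive cleaning from platinum practice is a poor bet, since even 0 to +0.2 V worsens reuse, although strongly anodic cleaning remains untested.

1. Program an unstirred cycle of −0.9 V for 20 s, an immediate scan from 0 to +0.8 V and back at 50 mV/s, and **−0.2 V for 60 s in the same solution**. Then replace the solution.
2. Condition each electrode with five cycles in fresh buffer.
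3. Verify the hold, since its settings rest on limited evidence. Repeat the highest standard on separate electrodes with no hold and with holds around −0.2 V. Select the least drift, inspecting raw currents because a ratio can mask site loss.
4. Calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Glucose consumes NiOOH, so the return peak keeps shrinking after the forward peak saturates. Expect linearity to a few millimolar, with a poorer detection limit, and establish the actual range.
5. Dilute retained media into that range and measure them in random order. Confirm that check standards hold steady, blanks return to baseline, and spikes are recovered.
6. Correct for dilution, then calculate consumption as (initial − final concentration) × medium volume / (time-averaged cell number × elapsed time).

Compare the feeds using these new rates.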